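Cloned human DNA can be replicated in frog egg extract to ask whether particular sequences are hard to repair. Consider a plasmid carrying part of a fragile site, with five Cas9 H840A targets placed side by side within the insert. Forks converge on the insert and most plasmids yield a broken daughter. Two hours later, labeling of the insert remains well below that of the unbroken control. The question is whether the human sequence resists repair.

Blaming the sequence would assign it a defect that the nicking arrangement can create by itself. Five tandem Cas9 targets can leave synthesis at the no-repair level. Lingering Cas9 is the suspected cause, and fewer or more widely spaced targets cannot be assumed safe, apart from a single one.

Rebuild the plasmid with one target, alongside a matched plasmid with an ordinary insert. Introduce nickase, or its nuclease-dead control, during the last ten minutes of licensing. Collapse will be modest and variable, so allow about six replicates.

For each plasmid, obtain the collapsed fraction from early undigested linear (L) and circular (C) monomers as f = 2L/(L + C). Purify two-hour DNA by phenol–chloroform extraction, digest it, and express the insert signal relative to a control fragment and the nuclease-dead reaction. Repair is the excess above 1 − f/2, corrected for replication efficiency. If both inserts remain at baseline, try gel-purified, endonuclease-nicked circles protected by flanking Tet repressor before drawing conclusions about sequence.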